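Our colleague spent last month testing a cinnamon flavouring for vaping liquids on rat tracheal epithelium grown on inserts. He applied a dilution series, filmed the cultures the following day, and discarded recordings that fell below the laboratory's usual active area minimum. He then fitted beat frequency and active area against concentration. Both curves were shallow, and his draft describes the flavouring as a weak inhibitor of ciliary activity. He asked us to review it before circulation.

These measurements arise when software finds pixels whose brightness oscillates, counts them as active area, and reports their rhythm as frequency. Nothing in that process establishes that the epithelium is alive. Destroyed cultures can score on both, perhaps through floating cells, so his shallow curves could conceal severe toxicity.

We recommend a repeat with health measured on each filmed insert. He should take basolateral medium for lactate dehydrogenase before filming, then wash, measure resistance and run resazurin. Percent viability is 100 × (sample − blank)/(vehicle − blank), using controls from the same cell preparation and run.

Where enzyme release, barrier loss or histology confirms low viability, the insert belongs in a cytotoxicity table and in neither fit. A 50% limit is a starting proposal that he should verify with pilot rat histology, lock, and test by refitting at 30%, 70% and with all inserts.

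His filter may also have discarded living cultures with stalled cilia. Their area values belong in the fit, although frequency is quantifiable only with visible beating above the noise floor.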